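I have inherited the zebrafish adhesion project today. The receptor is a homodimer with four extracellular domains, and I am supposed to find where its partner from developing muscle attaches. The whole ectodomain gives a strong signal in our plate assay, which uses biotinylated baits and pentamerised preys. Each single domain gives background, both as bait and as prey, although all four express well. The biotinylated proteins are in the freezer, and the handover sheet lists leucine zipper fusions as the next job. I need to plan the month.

Before cloning anything, I should put all four domains on a surface plasmon resonance (SPR) chip. Having no hits to confirm is no reason to skip it. A domain cut from a homodimer can fail in both plate orientations and still bind with roughly intact affinity by SPR.

Why might that be? Truncation can break the dimer, and a pentamer tag need not rebuild it. Crowding on a chip might let fragments pair, and SPR needs no washes. Both explanations are unproven, and the evidence comes from one receptor, so I cannot count on success.

I will capture about 150 response units of tag-only reference on streptavidin, then molar equivalents of each domain and the whole ectodomain, using more chips as needed. Each target is reference capture × construct mass / reference mass.

The partner should be monomeric and gel-filtered just before use, since multimers exaggerate affinity. I will cover about 0.1 to 10 times the intact KD, at 20 µl/min for equilibrium and 100 µl/min for kinetics.

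Then I will fit reference-subtracted plateaus to R = Rmax × C / (KD + C), with C the partner concentration, and compare KD and dissociation rate with the immobilised whole ectodomain. Expected Rmax is captured response × partner mass / fragment mass. A shortfall with normal KD would suggest that only some molecules are active. Negatives get another try at higher density with a matched reference. Duplicate injections must superimpose after regeneration, and I will repeat with independent preparations.

Specific, saturable binding near intact affinity would locate the main site, without showing that dimerisation is dispensable. If all four remain silent, I will check folding and oligomeric state, and only then make adjacent pairs and the zipper fusions. For now, my record says "binding not detected in the plate assay".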